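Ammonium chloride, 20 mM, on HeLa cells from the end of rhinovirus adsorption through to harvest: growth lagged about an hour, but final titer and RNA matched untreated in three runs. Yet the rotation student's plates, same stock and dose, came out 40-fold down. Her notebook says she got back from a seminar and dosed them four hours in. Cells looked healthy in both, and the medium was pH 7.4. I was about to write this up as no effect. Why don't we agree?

My best bet is that you are both right and the timing matters. Ammonium chloride present from the start can leave yield normal, yet inhibit sharply when first added as RNA and titer are climbing. Your lag may be slowed entry, while her dose probably hit that sensitive window. Cells may compensate during long exposure, or the abrupt pH shift may itself do damage, but neither is established. Her result needs repeating, but hold off on writing "no effect," since your three runs all tested one schedule.

Two other explanations are worth checking:

- Your harvests may differ. A late harvest lets delayed virus catch up, and supernatant alone can show a release defect that a freeze-thaw lysate hides. Compare notebooks and agree on one method.
- Her dosing may have disturbed the infection, for example through cooling or a medium change that her controls did not get. A matched mock addition will reveal this.

Run one synchronized infection together at an MOI of 5 to 10, with these arms in triplicate:

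- Leave one set untreated.
- Add 20 mM at the end of adsorption, as you did.
- Add 20 mM at four hours, as she did, and in separate wells hourly across the rise in your growth curve, since the window can be narrow.
- Treat from adsorption, then replace with fresh drug medium at four hours.
- Add 20 mM NaCl at four hours to control for handling and osmolarity.

Use warm, HEPES-buffered medium, and measure total titer and RNA at addition and at about 6, 8, 12 and 24 hours. In spare wells, compare LysoTracker at five hours after early and late dosing, keeping the drug present during imaging.

If only late dosing inhibits, you have a drug-sensitive window, and recovered staining in just the early wells would support compensation. If refreshing also inhibits, your original medium was probably losing potency. Normal RNA with low titer points to assembly or maturation. Low RNA could reflect replication, translation or failed assembly, so check viral protein synthesis and compare with a replication inhibitor. Adding 100 nM bafilomycin at four hours would then help test whether acidification is responsible.

If her drop does not reproduce, report yours as a one-hour delay with unchanged final yield under continuous treatment. Call acidification dispensable after entry only if the timed additions also do nothing despite verified neutralization.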